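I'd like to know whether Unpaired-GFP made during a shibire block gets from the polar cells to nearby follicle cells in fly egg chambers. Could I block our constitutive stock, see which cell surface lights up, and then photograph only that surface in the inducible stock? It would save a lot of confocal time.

You could miss protein that arrived. In Dynamin-blocked wing discs, cholesterol-modified Hedgehog-GFP marks basal membranes and puncta when expressed constitutively, but appears mainly in puncta, with no visible basal buildup, when induced with the block. Yours is another ligand in another tissue, so it needs its own check. Begin induction and the block together, with uninduced and unblocked controls. Compare membrane signal in several equally blocked chambers per stock at matched settings. Take 0.5 µm steps through the whole follicle layer, and score arrival from the induced stacks.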